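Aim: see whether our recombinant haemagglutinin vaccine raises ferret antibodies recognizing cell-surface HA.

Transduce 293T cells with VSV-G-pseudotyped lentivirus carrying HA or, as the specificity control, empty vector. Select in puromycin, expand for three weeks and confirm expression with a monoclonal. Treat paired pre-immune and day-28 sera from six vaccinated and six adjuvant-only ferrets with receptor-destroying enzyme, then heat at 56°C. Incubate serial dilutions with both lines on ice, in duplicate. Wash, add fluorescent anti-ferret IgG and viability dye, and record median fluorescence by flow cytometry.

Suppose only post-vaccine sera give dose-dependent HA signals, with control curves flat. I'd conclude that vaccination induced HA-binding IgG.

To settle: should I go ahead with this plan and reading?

Several things besides HA-specific antibody could make these cells fluoresce, starting with material left over from transduction. With 293T cells doubling roughly daily, three weeks allows around twenty doublings, or about a millionfold dilution before counting protein turnover. Residual VSV-G should be negligible, and the empty-vector line received the same kind of particles. Antibodies against ordinary 293T surface proteins, perhaps raised by vaccine impurities, would also show up on that line.

A more particular risk is that HA binds sialic acid, so it could capture serum glycoproteins or the secondary antibody without immune recognition. Empty-vector cells would not reveal this. However, receptor-destroying enzyme removes the relevant sialic acids from serum, and total IgG, at very roughly 10 mg/mL, should be broadly similar in pre-immune and adjuvant-only samples. Any remaining capture should therefore appear with those sera too, as should direct binding of the secondary. Neither fits a signal confined to vaccinated animals.

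The handling is also unlikely to create your pattern. Heating at 56°C inactivates complement and the enzyme while largely sparing IgG, staining on ice slows internalization, and the viability dye excludes sticky dead cells. Concentrated serum could saturate the available HA, but the dilution series would show that plateau, and washing prevents free IgG from consuming the secondary. HA expression could decline during expansion, but you check it afterwards with the monoclonal, and loss would weaken a signal rather than produce one.

I would go ahead as planned. If only post-vaccine sera give dose-dependent staining and the controls stay flat, I would be confident that vaccination induced IgG recognizing cell-surface HA. The risk of an artefact reproducing that whole pattern is low, and your conclusion appropriately claims only binding.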